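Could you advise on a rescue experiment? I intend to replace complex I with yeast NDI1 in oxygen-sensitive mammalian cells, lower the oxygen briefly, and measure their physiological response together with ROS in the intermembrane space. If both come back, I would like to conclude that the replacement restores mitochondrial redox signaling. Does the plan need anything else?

A ROS trace comes from the compartment where its sensor sits, and the two sides of the inner membrane can move in opposite directions. In normal mouse glomus cells, acute hypoxia sends the intermembrane signal up and the matrix signal down. When those cells express NDI1 from embryonic life, both go up, regardless of whether they have complex I. They would pass both your tests with their matrix response inverted. Other cells or a later start to expression could give a different outcome, so find out which way yours go.

Prepare deficient cells with and without NDI1, plus wild-type cells that have never received it. Give each group roGFP targeted to the matrix, and leave out any GFP expression marker. Measure the 400/484 nm excitation ratio in normal oxygen, through hypoxia and into recovery, taking a higher ratio as more oxidized. Add 0.1 mm-free doubt aside, test the probe at the end with 0.1 mM hydrogen peroxide.

Should the probe respond and the rescued matrix track wild type, continue with your intermembrane assay under those conditions. Otherwise, given a working probe, present both compartments and state that function is restored with altered matrix redox signaling.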